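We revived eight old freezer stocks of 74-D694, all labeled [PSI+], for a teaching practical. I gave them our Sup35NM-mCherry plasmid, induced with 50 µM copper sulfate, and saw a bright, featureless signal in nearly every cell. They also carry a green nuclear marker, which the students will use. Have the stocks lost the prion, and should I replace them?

Keep the stocks, since they may well still be [PSI+]. Your reporter commonly gives that featureless appearance in prion-carrying cells. The suspected cause is breakdown into soluble products that remain fluorescent, so brightness offers no reassurance.

First, and most importantly, switch to Sup35NM-TagRFP-T. It reveals existing aggregates and leaves your green channel free.

Next, introduce it into independently verified [PSI+] and [psi-][pin-] strains as well as all eight stocks. Add 50 µM copper sulfate to all of them, and image at the earliest time when the verified positive has distinct foci. Should that strain show none, fix the assay before judging any stock.

Then count the proportion of cells with foci and set it against the two controls. Keep rings and rods in a separate column, because they can reflect fresh aggregation in [psi-][PIN+] cells.

Finally, use this background's ade1-14 nonsense marker for confirmation. Suppression that vanishes after three passages on 4 mM guanidine hydrochloride supports [PSI+]. Replace a stock only when the controlled imaging and the marker agree that the prion is gone.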